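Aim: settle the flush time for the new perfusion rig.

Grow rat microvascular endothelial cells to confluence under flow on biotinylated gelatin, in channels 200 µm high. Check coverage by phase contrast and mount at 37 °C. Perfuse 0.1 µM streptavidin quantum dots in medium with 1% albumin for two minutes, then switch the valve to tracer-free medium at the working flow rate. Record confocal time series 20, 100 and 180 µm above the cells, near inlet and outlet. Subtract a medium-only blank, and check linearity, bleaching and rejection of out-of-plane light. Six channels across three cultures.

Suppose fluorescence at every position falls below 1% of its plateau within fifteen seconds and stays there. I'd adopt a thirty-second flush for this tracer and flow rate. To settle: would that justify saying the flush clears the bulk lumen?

Washout is being judged against each position's own plateau, so the first question is whether fluorescence means the same thing before and after the switch. Collection efficiency varies with depth, but that factor stays constant at a given position and divides out. The medium, temperature and flow rate are unchanged, while the blank and linearity check support reading 1% of the signal as about 1% of the concentration. Bleaching could imitate clearance, but it is checked directly.

Streptavidin dots can bind biotinylated gelatin wherever gaps expose it, and some may stick to cells or be internalized. That population would remain after flushing, but it lies outside the bulk lumen. Any of its light reaching the 20 µm plane would make clearance appear slower, and rejection of out-of-plane light is tested anyway. Appreciable release from surfaces or upstream dead space would produce a lingering tail or rebound, which the sustained low signal argues against.

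Slow fluid near the walls deserves a rough calculation. For parabolic flow in a channel 200 µm high, fluid 20 µm from either surface moves at about a third of the central speed, so the outer planes already sample slow streamlines, including at the outlet. With a diffusion coefficient of roughly 20 square micrometres per second, dots closer to the wall would cross that distance in around ten seconds. A substantial reservoir there should therefore show up in the recordings, and doubling the observed time adds margin. Traces might linger in corners or against the cell surface, but the claim does not extend to those places. The measurement also uses the actual tracer in cell-lined channels, so no transfer from a surrogate is required.

The stated result would justify saying, with good confidence, that thirty seconds clears the bulk lumen to below 1% of the loading level for this tracer, rig and flow rate. The risk of meaningful free tracer remaining there is low, and the flush can be adopted as planned.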